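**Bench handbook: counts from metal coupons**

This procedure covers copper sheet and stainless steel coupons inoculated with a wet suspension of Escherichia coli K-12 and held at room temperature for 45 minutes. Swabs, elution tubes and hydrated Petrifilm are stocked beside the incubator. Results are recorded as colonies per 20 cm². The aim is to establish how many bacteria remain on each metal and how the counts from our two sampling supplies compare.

Film counts from copper can exceed swab counts 100–1,000-fold despite near agreement on steel, probably because injured cells recover on gel but perish during swabbing and elution.

1. Sample separate, matched coupons of each metal both ways, because steel recovery does not predict copper recovery.
2. Plate all eluate, since colonies may be scarce. Zeros make the gap a lower bound.
3. Calculate G = mean log10(film) − mean log10(swab), then G(copper) − G(steel), to remove ordinary collection losses.
4. Report the methods separately and repeat for each product, because gaps vary widely.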